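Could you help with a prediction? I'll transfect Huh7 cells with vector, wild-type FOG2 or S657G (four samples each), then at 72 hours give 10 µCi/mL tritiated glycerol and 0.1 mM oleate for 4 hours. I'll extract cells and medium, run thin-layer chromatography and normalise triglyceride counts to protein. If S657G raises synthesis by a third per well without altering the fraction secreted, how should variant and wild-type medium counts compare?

Medium triglyceride counts depend on the amount synthesised, the fraction secreted and the specific activity of the glycerol-3-phosphate precursor. With secretion fraction fixed, a one-third rise in synthesis carries through to the medium if labelling is comparable.

Altered glycerol uptake or phosphorylation could change that labelling. Erasing the rise would require precursor specific activity to fall by a quarter in variant cells. Both groups share the cell line, tracer and oleate supply and differ by one residue in a transcriptional cofactor, so nothing given suggests a shift that large. Phospholipid counts from the same plate offer a rough check.

Huh7 cells secrete only a small share of their new triglyceride in four hours, but that share cancels in the ratio, provided counts clear background. Chromatography separates out the unincorporated glycerol. Protein normalisation cancels only if protein per well is similar: 10% more in variant wells would reduce the ratio to about 1.21. The planned protein measurements will reveal any such difference.

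Variant medium triglyceride counts should therefore be about 1.33 times wild type per well, and about the same per milligram if protein is comparable. Cellular counts should rise in parallel, leaving the medium-to-total ratio unchanged.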